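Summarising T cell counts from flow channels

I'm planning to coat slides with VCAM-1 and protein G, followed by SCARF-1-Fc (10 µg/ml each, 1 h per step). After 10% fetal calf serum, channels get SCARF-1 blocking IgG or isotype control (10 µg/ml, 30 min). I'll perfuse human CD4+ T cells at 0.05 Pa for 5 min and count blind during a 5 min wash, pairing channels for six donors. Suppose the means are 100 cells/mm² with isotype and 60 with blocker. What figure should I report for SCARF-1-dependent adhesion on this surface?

Your difference is 40 cells/mm², and its meaning depends on whether the antibody blocks fully and selectively.

I would first check that there is enough of it. At 10 µg/ml, IgG is about 67 nM. A channel roughly 0.4 mm deep therefore supplies about 2.7 pmol/cm², against captured SCARF-1-Fc that is probably below 1 pmol/cm². Spare protein G could consume some antibody, but the Fc fusion and the bovine IgG in serum will already have occupied much of it. IgG diffuses across that depth on a timescale of roughly half an hour, and a typical nanomolar antibody should occupy most sites. With a dissociation time of tens of minutes to hours, most should stay bound during your ten minutes of flow. Any shortfall would make your figure somewhat conservative.

The bound antibody could also obstruct neighbouring VCAM-1. An IgG spans roughly 10 to 15 nm, while VCAM-1 is roughly 20 to 25 nm long, so some local shielding is possible. To explain the whole result, though, it would have to remove enough accessible VCAM-1 to prevent four in ten arrests. The antibody sits on SCARF-1, attached to separate protein G molecules, while each cell's microvilli sample many VCAM-1 molecules at gentle shear. Your isotype also matches any crowding caused by IgG capture on protein G. Shielding is therefore unlikely to be the main effect.

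I would report a 40% reduction in adhesion with SCARF-1 blockade, calculated as (100 − 60)/100, or 40 cells/mm², with the confidence interval from the six paired donors. That is a reasonable estimate of SCARF-1-dependent adhesion on this VCAM-1 plus SCARF-1 surface at 0.05 Pa. It includes any cooperation with VCAM-1, so it does not imply that SCARF-1 alone would capture those cells.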